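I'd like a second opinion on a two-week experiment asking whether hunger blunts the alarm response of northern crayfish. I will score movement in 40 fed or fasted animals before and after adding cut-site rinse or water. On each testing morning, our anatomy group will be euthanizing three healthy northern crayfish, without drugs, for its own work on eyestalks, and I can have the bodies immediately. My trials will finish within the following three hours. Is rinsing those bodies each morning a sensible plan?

Yes, it is. Daily preparation becomes a concern when animals die solely to keep the cue fresh. In that case I would suggest freezing it, since cut-site rinse from this species remains active for about a month at −20°C, even when then diluted to one donor per 10 L. Success is uneven from lab to lab, so you would first need to see thawed rinse equal fresh and beat water at your dose.

Your donors, however, will be euthanized on those mornings whatever you do. A frozen supply would save no animals and would give you an extra validation to run.

Collect the bodies promptly, make the same cuts each day, and flush them with a total of 100 mL of water per donor. Filter and pool the rinse, and keep the dilution and dose constant. Include fed and fasted crayfish, with water controls, in every session so that differences between batches cannot pass for an effect of hunger. Score each animal against its own baseline, and go ahead with fresh rinse every morning.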